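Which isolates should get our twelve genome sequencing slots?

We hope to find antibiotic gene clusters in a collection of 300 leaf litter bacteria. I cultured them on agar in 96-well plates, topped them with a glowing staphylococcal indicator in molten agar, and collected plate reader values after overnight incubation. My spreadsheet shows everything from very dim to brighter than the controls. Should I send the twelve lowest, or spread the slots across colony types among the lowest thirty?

Best answer: Sorting by brightness is the usual shortcut, but it can send the wrong organisms for sequencing. A vigorous nonproducer may dim the indicator through competition. A potent producer whose compound barely moves through agar may leave a lit border of survivors, which the reader includes in its total. Neither of your shortlists separates these cases.

Rescreen with the indicator in liquid, which is the change that matters most.

First, give the isolates a week at 30°C and high humidity on 100 µL of agar per well. Use three sets of black plates, plus an indicator-free copy for recovery.

Next, subculture the overnight indicator 1:100 in LB at 37°C until its OD600 is 0.4. Bring it to 5 × 10^7 CFU/mL, dilute a hundredfold into nutrient broth, and pipette 100 µL into each well. Reserve wells for indicator alone, blanks without indicator, established nonproducers and a strain that makes a hydrophobic antibiotic.

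Keep the plates humid at 30°C and measure after 24 and 48 hours. Your cutoff is blank mean + 4 × blank SD, where SD is the standard deviation. Only wells at or below it qualify. Do not raise it to fill your slots, since that mostly admits nonproducers.

Evidence for this assay comes from one laboratory, so verify that your control strains fall on the expected sides. Photograph a plate to check for lit borders, and aim for Z′ above 0.5, using Z′ = 1 − 3(indicator SD + blank SD)/(indicator mean − blank mean).

Finally, confirm consistent hits with inhibition zones or extracts tested in broth, and rule out strong acidification. The screen misses weak producers and cannot rank potency, so if more than twelve are confirmed, choose among them for diversity.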